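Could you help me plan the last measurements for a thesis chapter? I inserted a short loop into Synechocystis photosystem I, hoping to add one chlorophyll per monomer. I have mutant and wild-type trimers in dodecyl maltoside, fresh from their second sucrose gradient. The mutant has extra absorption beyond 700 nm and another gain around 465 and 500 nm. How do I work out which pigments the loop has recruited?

Purified trimers can still carry unequal amounts of loose carotenoid after two gradients. An excess in your mutant would look just like recruitment at 465 and 500 nm, so build your plan around whether those gains withstand another separation.

Today, scan an aliquot of each against its matched blank, aiming for an absorbance of 0.8 at 680 nm. Mix the rest with an equal volume of sucrose-free buffer and spin both overnight on 10–30% sucrose, for 12 hours at 240,000 × g. Stay at 0.05% dodecyl maltoside, because harsher washing could strip integral pigments.

Tomorrow, scan the trimer bands identically. Divide all four baseline-corrected spectra by their 550–750 nm areas and multiply by their chlorophyll counts. Your proposed extra chlorophyll changes that scale by about 1%. Overlay the two days' mutant-minus-wild-type curves.

Pursue only gains that remain unchanged and exceed wild-type batch variation. Blue-green peaks that vanish while the far-red gain holds indicate carryover. This check has had little testing, so respin after a partial decline and confirm any surviving carotenoid gain by pigment analysis.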